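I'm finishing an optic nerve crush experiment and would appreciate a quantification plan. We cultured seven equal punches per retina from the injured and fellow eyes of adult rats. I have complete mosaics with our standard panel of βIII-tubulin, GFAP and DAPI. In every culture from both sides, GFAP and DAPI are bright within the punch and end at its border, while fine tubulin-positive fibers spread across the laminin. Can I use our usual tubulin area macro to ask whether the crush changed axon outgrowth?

The useful detail is that GFAP stops at the tissue border in both groups. Its brightness inside the punch shows that the stain worked, and you have neither glial processes nor migrating nuclei in the region being measured. You can use the usual macro.

Tubulin area causes trouble when Müller cells and astrocytes spread beyond an explant, as they do in greater numbers after ischemia. Some express βIII-tubulin and add area that looks like regrowth, which makes it necessary to count only GFAP-negative axons at a fixed distance. Your existing images show that this source of signal is absent. They are firmer grounds than the injury model alone, since the evidence for less migration after crush is only informal.

Here is how I would proceed.

1. Ask a labmate to assign random codes to the mosaics. Exclude detached punches by one rule before measuring anything.
2. Trace each punch and define the measurement region as everything beyond that outline, around the full circumference.
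3. Fix the background correction and tubulin threshold using a mixed selection of coded images. Look at the overlays to see that fine fibers are retained and specks of debris are rejected.
4. Run the macro with those settings on every mosaic, and export area in square micrometers. Your punches are equally sized, so the values can be compared directly.
5. Reduce the attached punches from each retina to one mean. Seven is a sensible number given how variable outgrowth is.
6. Break the code and make a paired comparison of crushed and fellow eyes, showing each rat and the confidence interval for the difference.

In the methods, mention that no GFAP signal extended outside the punches. You can then interpret a difference in area as a difference in axon outgrowth under these culture conditions.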